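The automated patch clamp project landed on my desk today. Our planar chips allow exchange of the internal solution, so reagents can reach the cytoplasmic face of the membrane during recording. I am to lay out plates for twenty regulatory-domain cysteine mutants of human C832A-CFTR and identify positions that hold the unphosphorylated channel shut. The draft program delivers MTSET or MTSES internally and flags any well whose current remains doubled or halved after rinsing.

My first change is to put the C832A parent on every plate. Internal perfusion exposes the same channel surface as an excised patch does, and that surface responds without any engineered cysteine. MTSET can double or triple the current, phosphorylated or not, and rinsing does not undo the rise seen before PKA. MTSES removes much of the current for good at only 50 µM. The draft rule could therefore flag every working well.

I should spend a pilot plate confirming both effects, because support for them is limited, findings differ among laboratories, and our chips may behave differently. Unless the parent proves tolerant, I am dropping MTSES, since a nearly silenced control makes a poor denominator. Aspartate or glutamate mutants could address negative charge once validated.

The program will run as follows.

1. Hold each well in internal 1 mM ATP, without PKA, for three minutes or longer.
2. Deliver 50 µM MTSET until the trace flattens, then test a higher concentration.
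3. Rinse with ATP solution and measure.
4. Deliver 75 nM PKA and measure the final plateau.
5. Subtract leak. Export F, the rinsed current over the starting current, and A, the rinsed current over the PKA plateau.

The flag must now mean that F is significantly above the parent's across replicate wells. I expect convincing positions to rise very roughly fifteenfold, but I will not code that as a threshold. Nearly silent wells can produce wild F values, so A belongs alongside, where general potentiation largely divides out.

Flagged mutants go onto a second plate with PKA delivered first. If their advantage over the parent disappears, that supports released inhibition, although direct stimulation remains possible. Finally, I will order alanine versions to ask whether the original residue matters, and lysine versions to see whether imitating the adduct gives activity without kinase.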